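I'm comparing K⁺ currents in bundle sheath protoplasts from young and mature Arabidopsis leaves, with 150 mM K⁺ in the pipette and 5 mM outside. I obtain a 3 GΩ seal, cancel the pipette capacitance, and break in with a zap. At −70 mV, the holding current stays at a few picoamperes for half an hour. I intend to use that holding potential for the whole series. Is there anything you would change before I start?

Keep −70 mV. Negative holding becomes a concern when Arabidopsis leaf protoplasts slip into whole-cell mode without first making a gigaseal. Their inward current then often climbs until they are lost, which is why such cells are kept at a 0 mV command during settling and between pulses. You have 3 GΩ before you zap, and your steady baseline shows that the cells tolerate your setting. Let each cell equilibrate, run identical steps for both leaf ages, check access periodically, and correct the voltages for the junction potential as usual.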